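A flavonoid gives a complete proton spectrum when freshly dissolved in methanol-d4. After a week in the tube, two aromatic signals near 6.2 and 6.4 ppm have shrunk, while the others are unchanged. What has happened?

Those protons have almost certainly exchanged with deuterium from the solvent. The shifts fit H-6 and H-8 of a 5,7-dihydroxyflavone or flavonol, whose electron-rich A ring exchanges slowly through keto-enol tautomerism. With the other signals unchanged, the skeleton is intact.

- To confirm it, look for ions one and two mass units higher by MS.
- To reverse it, evaporate and leave the sample in ordinary methanol or aqueous methanol for several days or longer. Gentle warming helps.
- To avoid it, run methanol-d4 samples fresh and store them dry, or use DMSO-d6.

Use your original spectrum for integration. If you run carbon or HSQC on the aged sample, expect C-6 and C-8, near 99 and 94 ppm, to be weak too.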